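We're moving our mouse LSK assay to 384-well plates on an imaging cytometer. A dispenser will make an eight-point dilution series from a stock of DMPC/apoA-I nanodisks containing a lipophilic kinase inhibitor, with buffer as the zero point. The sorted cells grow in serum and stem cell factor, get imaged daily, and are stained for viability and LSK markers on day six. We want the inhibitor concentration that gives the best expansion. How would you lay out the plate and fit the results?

The most important change is to give every loaded-disk dose an empty-disk partner. Diluting your stock changes the inhibitor and the particles together, and the particles alone can raise total and absolute LSK counts. You could obtain a convincing dose response from an inactive drug. Although HDL can suppress progenitors in fat-fed animals or under LDL stimulation, you should not expect that in normal sorted cells.

1. Prepare empty disks alongside the loaded ones, using the same lipid composition. Measure lipid and apoA-I in both stocks and match on those amounts, because the loaded stock may include unloaded particles.

2. Dispense two parallel eight-point series, plus buffer wells, in randomized positions. Equalize any residual detergent or solvent, and feed everything on one schedule for all six days.

3. Use the daily images to follow total growth. At the endpoint, count viable LSK cells across the whole well, or multiply the viable total by the LSK fraction. Retain both total and LSK numbers.

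4. At each dose, calculate the carrier effect as empty divided by buffer. Calculate the inhibitor's added effect as loaded divided by its empty partner.

5. Repeat with independent sorts, forming ratios within each sort and using paired comparisons across them.

6. Plot loaded/empty against log inhibitor concentration, fitting a sigmoid only if the shape supports it. This shows where the drug helps most. Loaded/buffer shows where the complete formulation yields most, which may be a different dose.

7. Keep the empty series even if β-catenin staining shows no response to it. Disks can expand these cells without detectable stabilization.

Support for the carrier effect is still narrow, and its size or direction may change with dose and medium. Your empty series will establish what happens in these plates. Confirming that the chosen condition expands functional stem cells will take transplantation.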